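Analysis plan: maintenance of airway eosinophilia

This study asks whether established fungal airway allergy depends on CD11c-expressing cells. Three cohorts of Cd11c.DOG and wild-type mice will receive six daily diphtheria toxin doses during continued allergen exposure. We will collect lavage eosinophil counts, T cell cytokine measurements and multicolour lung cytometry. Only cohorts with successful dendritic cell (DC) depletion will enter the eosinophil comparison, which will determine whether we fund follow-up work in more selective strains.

Cohort eligibility will rest on losses of XCR1+ and CD26-high Mgl2+ conventional DCs, each expressed as 1 − (mean transgenic cells per lung / mean wild-type cells per lung).

Flat MHCII+CD11c+ or CD11b+ counts will not trigger exclusion. During sustained depletion in inflamed lung, CD26-low CD64+ inflammatory DCs can outnumber their control counterparts enough to refill both gates. Screening on totals could thus discard valid cohorts and a real eosinophil effect.

Because supporting evidence is narrow, we will tabulate inflammatory gains against conventional losses in every cohort before comparing eosinophils.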